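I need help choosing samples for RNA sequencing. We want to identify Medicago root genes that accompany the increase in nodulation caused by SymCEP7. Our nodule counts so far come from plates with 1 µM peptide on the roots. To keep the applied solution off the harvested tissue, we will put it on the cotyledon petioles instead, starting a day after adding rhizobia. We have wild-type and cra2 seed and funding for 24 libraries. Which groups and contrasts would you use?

Change the treatment before spending anything on libraries. On petioles, 1 µM SymCEP7 makes nodules fewer and later, so your gene list would risk describing inhibition under the label of promotion. The shoot range you want is 10 pM to 10 nM, and the benefit is undetectable at 100 nM. Roots probably need more because their endodermis restricts access to CRA2, which acts in the shoot vasculature.

1. Run a nodule pilot with water and tenfold dilutions from 1 pM to 1 µM. Allow about 24 plants per treatment, and regard 10 nM as the positive control.

2. Use sloped, nitrogen-free agar with the shoots held clear. When seedlings are four days old, apply 10 µl to the petioles, then bring it back to that volume daily for five days. Runoff would expose the roots you intend to sequence.

3. Give the first dose no later than inoculation. The root's susceptible zone lasts only about 48 hours, and a one-day delay appears to forfeit the boost. This is not firmly established, so check it with a delayed pilot group. Any root-treated reference needs at least 48 hours of pretreatment.

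4. Count at about day 7 and at day 14. Compare each concentration with water as its own category, using two-sided tests, and repeat the pilot independently. If promotion is missing, check the dilutions and look lower first.

5. Verify that the increase is absent in cra2. Also check by qPCR that 10 nM raises shoot miR2111 precursor expression after 48 hours in the wild type alone.

6. Sequence roots from both genotypes given water or the verified dose, with six independent pools per group at one harvest time. Keep sibling plants for nodule counts.

Your main contrast is the genotype-by-treatment interaction, which identifies responses that depend on CRA2. Do not expect it to capture local effects of peptide on roots.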